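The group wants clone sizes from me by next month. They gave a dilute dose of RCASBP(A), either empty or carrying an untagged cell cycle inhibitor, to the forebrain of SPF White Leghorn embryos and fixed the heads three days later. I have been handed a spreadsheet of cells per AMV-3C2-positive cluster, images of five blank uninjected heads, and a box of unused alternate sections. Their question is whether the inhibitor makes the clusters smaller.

Before comparing any sizes, I must identify the clusters again using the subgroup A envelope. AMV-3C2 sees Gag, which endogenous subgroup E proviruses commonly produce in SPF embryos. Those patches can be just two or three cells, exactly what I would expect of a growth-arrested clone. They could create or hide a difference. Since embryos within a flock differ, five blank heads cannot vouch for the injected ones.

I will put chicken anti-A serum on the unused sections overnight at 4°C, trying 1:5000 first, and follow with fluorescent anti-chicken IgY. The serum has little documented validation, so I need a titration on known infected and uninjected tissue, plus a slide with secondary alone. If I can find an uninjected head with Gag patches, those should stay dark. An in situ probe for the A-specific parts of gp85 would also serve.

Then I will recount using envelope-positive clusters, summarize each embryo, and compare treatments. I will check inhibitor expression separately and call these infected clusters, because RCAS can spread to unrelated neighbors.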